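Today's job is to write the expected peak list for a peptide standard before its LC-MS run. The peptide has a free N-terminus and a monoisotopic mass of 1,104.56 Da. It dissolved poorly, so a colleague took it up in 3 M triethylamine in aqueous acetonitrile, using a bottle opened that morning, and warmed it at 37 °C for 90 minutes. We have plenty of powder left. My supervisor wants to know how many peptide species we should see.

Listing only the parent could miss a second species. Even new triethylamine can carry acetaldehyde, which forms an N-terminal Schiff base and adds 26.016 Da. I will list both doubly charged ions, m/z 553.29 and 566.30, and check the heavier one for shifted b ions and unchanged y ions. I cannot predict its yield, so I must measure it.

For the repeat, I will add n-propylamine at 7–9 mol% of the triethylamine and wait 20 minutes at room temperature before adding peptide. Trapping the aldehyde first should suppress the extra peak.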